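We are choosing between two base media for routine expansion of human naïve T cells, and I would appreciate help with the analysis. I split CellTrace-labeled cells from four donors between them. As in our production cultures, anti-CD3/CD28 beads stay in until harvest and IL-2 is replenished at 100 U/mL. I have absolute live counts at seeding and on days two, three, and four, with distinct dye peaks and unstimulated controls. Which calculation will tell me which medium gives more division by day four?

A standard dye dilution analysis of your existing data will answer this. Special culture conditions become necessary when someone withdraws the stimulus and blocks IL-2 to measure programmed division. Those deprived cells die, so IL-2 has to accompany the blockers to preserve late estimates. Your cells have beads and IL-2 throughout, and growth with that support is what you want to compare. Go ahead as usual.

1. Gate live, single T cells consistently across both media, excluding the activation beads.

2. Locate generation zero using the matching unstimulated control, and number each successive halving of fluorescence. Check that the dimmest peak remains above autofluorescence.

3. Multiply the fraction in each peak by the absolute live count to obtain N_i, the number of cells in generation i.

4. Calculate the cohort number, C_i = N_i/2^i. A founder that divides three times can leave eight descendants, so this correction prevents fast dividers from dominating the average.

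5. Work out mean division number as Σ(i × C_i)/ΣC_i for every sample. Plot it against time, and use day four for your decision. The curve may still be climbing, which is fine for a comparison on a fixed day.

6. Divide ΣC_i by the live count at seeding to track how much of the starting population is still represented. This will show whether either medium combines rapid division with heavier losses.

7. Average any replicate wells, then subtract one medium's day-four mean from the other's within each donor. Show all four differences, along with their average and its confidence interval. With four donors, a small difference may remain uncertain.

Favor the medium that consistently gives more division, provided that its survival and total live yield are also acceptable. Describe the result as proliferation under continuous stimulation with IL-2, which matches how you will use it.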